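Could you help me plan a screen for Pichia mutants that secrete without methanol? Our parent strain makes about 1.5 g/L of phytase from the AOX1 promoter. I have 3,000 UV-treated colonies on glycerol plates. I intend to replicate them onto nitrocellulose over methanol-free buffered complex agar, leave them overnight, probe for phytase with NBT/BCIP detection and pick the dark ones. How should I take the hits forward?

First test whether the parent is already dark. A strong secretor can stain as heavily without methanol as with 1%, probably because slight derepression supplies enough protein to saturate the stain. Your hits could therefore be ordinary colonies.

Evidence for this is limited, so blot the parent and an empty-vector strain at 0 and 1%, incubating the methanol-free plate separately. Wash off the cells and develop equally. If the parent is dark on both and the empty vector is blank, screen diluted supernatants from density-matched, methanol-free cultures instead. Keep mutants that reproducibly exceed the parent.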